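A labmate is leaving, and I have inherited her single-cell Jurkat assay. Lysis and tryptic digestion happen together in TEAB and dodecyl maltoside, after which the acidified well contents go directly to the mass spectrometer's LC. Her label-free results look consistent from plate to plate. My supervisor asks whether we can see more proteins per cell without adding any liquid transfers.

Consistent counts can conceal a consistent loss: without reduction, we probably miss nearly all cysteine peptides. I'll mix 1 mM fresh dithiothreitol in with the enzyme, leave the thiols unalkylated, and bring finished digests straight to pH 2 to keep them reduced. Fixed carbamidomethylation must come out of the search. Adding Lys-C to improve cleavage and using 0.01% detergent require no transfers either. Not every lab gains from dithiothreitol, so I'll adopt it only if it beats her recipe on similarly sized cells injected in random order.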